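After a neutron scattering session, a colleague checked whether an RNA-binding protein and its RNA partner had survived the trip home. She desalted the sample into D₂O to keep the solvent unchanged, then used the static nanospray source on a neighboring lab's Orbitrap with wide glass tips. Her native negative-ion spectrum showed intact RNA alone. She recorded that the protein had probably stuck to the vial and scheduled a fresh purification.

Proteins sprayed from D₂O can become almost invisible as negative ions while RNA remains clear, probably because sodium adducts scatter their intensity. Desalting does not prevent this, so her conclusion is premature.

She should exchange half the sample into H₂O and measure both halves in both polarities, matching concentration and tip width. If protein anions return in H₂O, the protein was there all along. Tips around 1 µm, ammonium acetate or in-source activation offer partial rescue, although activation risks dissociating the complex. Evidence across proteins is limited, making this direct check worthwhile before repurifying.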